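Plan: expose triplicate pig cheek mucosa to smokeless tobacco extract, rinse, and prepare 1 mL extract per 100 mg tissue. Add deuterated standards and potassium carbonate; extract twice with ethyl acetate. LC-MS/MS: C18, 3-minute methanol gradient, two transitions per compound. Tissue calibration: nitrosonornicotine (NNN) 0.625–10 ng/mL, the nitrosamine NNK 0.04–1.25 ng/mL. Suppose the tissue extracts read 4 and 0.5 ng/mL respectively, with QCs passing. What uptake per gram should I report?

Let's follow a nitrosamine molecule through the procedure. It diffuses into the mucosa, sits through the rinse, and ends up in an extract representing 0.1 g of tissue per mL. We therefore multiply ng/mL by 10 to get ng/g.

Could it leave or change before we measure it? A brief rinse mainly removes surface liquid, and substantial loss from deeper tissue would need a longer soak. Viable mucosa can reduce some NNK to NNAL, so our measurement describes the parent compound retained, excluding anything metabolised or passed through. Once in the extract, both analytes tolerate carbonate and enter ethyl acetate, with the deuterated standards tracking their recovery.

Could a tissue component impersonate it in such a short gradient? It would have to survive the extraction, share the retention time and precursor mass, and give both fragments in the right ratio. To matter, it would also need to supply a sizeable part of signals that are about 6 and 12 times the lowest calibrators. A background that large should be evident in the tissue calibration and low QCs, so it is unlikely here. Coeluting material could suppress ionisation, but the deuterated standards compensate for that.

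Both readings are within range, and tissue calibration already accounts for the ethyl acetate step. We report 40 ng/g NNN and 5 ng/g NNK, expressed as parent compound retained per gram of wet, rinsed mucosa at the stated exposure time.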